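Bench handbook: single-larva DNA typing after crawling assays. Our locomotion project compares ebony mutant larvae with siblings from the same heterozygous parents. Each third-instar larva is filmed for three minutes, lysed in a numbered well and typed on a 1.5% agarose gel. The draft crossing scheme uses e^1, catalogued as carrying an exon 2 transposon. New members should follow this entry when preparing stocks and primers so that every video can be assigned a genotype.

1. Replace e^1 with e^11 unless the question requires e^1. PCR across the catalogued e^1 insertion can return a wild-type-length band, which would put mutant videos in the control group.
2. Before keeping e^1, test that reaction on dark homozygous adults, as the problem may not affect every lab's stock. If the band looks normal, follow the chromosome with a larval-visible balancer, bearing in mind that many balancers carry ebony mutations.
3. For e^11, scan the gene with overlapping PCRs and sequence the product that is about 500 bp short. This locates the breakpoints that your primers must flank.
4. Design an 800 bp wild-type amplicon. Score 800 bp alone as +/+, about 300 bp alone as e^11/e^11, and both as e^11/+.
5. Include a known heterozygous larva in each run, because a lost upper band mimics a homozygote. Totals should be near 1:2:1.
6. Do not discard e^11 for having abundant mRNA. The transcript is elevated, but Ebony protein is undetectable.
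7. Outcross for about six generations before filming, since genetic background influences behaviour.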